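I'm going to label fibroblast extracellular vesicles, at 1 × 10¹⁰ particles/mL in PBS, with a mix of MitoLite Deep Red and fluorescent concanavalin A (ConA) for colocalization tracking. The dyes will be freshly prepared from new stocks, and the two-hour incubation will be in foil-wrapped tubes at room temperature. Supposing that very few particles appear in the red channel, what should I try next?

Degraded dye is the usual suspect, but fresh solutions kept under foil make that unlikely. I would look at the fact that both probes arrive together. On a surface so small, one probe can hinder another's binding or fluorescence without sharing its target.

ConA can do this to MitoLite, by a mechanism that is still unsettled, and leave almost nothing to detect. You would then wrongly judge your vesicles to be poor in MitoLite-stainable material.

Give MitoLite a head start. Add 1 µL to 10 µL of vesicles and wait about an hour, although the best interval isn't known. Then add 1 µL of ConA without washing, and dilute to 1 mL with PBS at two hours. Run each dye alone too, at matching concentration and exposure, and compare the fraction of scatter-counted particles that is positive in each channel. Even with a head start, MitoLite may fall short of its single-stain value. If the shortfall exceeds replicate variation, wait longer before adding ConA, or add less.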